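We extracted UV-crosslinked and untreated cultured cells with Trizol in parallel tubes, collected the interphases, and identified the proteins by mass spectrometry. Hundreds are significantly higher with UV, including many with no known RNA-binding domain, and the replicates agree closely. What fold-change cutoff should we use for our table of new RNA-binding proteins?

Best answer: No cutoff will establish binding from those data. An interphase containing crosslinked complexes also retains more uncrosslinked protein, so your untreated tubes show too little background. A nonbinder can be strongly enriched every time, and extra extractions will not remove the bias. Title the table "UV-enriched candidates."

To go further, label two populations by SILAC, irradiate one, and mix equal amounts before adding Trizol. Free protein from both is then carried along equally. Precipitate complexes with lithium chloride in isopropanol, because methanol also brings down free protein. From the irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Distrust scarce proteins and ratios below 1.

Then immunoblot equal aliquots with and without RNase, before any protease digestion. Attached RNA slows a protein, so claim binding only if RNase strengthens the band at its normal mass. Include unirradiated material, nucleolin as a positive control and β-tubulin as a negative one. An unchanged band leaves the question open for an independent in-cell assay.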